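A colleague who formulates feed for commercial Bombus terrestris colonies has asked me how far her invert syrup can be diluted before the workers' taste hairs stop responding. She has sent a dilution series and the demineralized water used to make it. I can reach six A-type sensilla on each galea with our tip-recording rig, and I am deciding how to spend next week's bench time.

I will record only hairs 1–3 from the tip, in every worker. Hairs 4–6 would double my data, but they fire more to water, and those spikes pass for the sugar neuron's. Dissolved sugars can suppress that firing, so subtracting a blank or adding a position term could cancel a real syrup response. Since the pattern is not widely confirmed, I will first try water on all six. Then I will report the weakest solution that significantly exceeds water on the three chosen hairs, correcting for multiple comparisons, along with the next weaker one.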